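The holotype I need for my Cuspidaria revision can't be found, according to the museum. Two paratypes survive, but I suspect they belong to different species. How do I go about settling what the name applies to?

If the holotype really is lost and the name's identity is in doubt, the solution is to designate a neotype under Article 75 of the ICZN Code. Paratypes don't bear the name, and you can't make one a lectotype when a holotype was originally fixed.

First check the original description. If no holotype was actually fixed there, your specimens are probably syntypes, and a lectotype designation under Article 74 will do. Otherwise, ask the curator to check loan records and the general collection, try other museums holding the author's material, and get the results in writing.

Next, work out which species the holotype was. Compare both paratypes with the description, figure, measurements and type locality, paying attention to the hinge, rostrum and sculpture. Use a growth series if possible, as rostrum proportions change with size, and consider micro-CT for closed shells. If the original figure settles the identity, a neotype isn't justified, and you can simply reidentify any paratype that doesn't match.

If it remains ambiguous, designate the neotype in your revision. Article 75.3 requires you to state the exceptional need and that you are clarifying the taxon's status, give distinguishing characters, make the specimen recognisable, and explain why you believe the holotype is lost and how you searched. You must also show that the neotype agrees with what is known of the original, comes from as near the type locality as practicable, and belongs to a named institution with an accessible research collection.

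The matching paratype is the natural candidate, but a fresh specimen from the type locality is better if that shell is poor or the species need DNA to separate them. Follow prevailing usage where the evidence allows, and consult other septibranch workers first. Should the holotype reappear, it normally displaces your neotype. If it evidently belonged to a different species from the one everyone uses the name for, apply to the Commission to conserve that usage.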